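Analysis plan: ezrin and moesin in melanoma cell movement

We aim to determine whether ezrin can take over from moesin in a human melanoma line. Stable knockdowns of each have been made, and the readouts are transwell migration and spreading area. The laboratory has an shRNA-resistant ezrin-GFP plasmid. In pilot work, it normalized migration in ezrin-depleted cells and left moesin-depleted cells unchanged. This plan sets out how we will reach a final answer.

The primary test will be untagged ezrin in moesin-depleted cells. The pilot cannot settle the question, because a fusion can be fully adequate for its own role and still too impaired to fill a paralog's role in the same assay.

Both knockdowns will receive empty vector, untagged ezrin, untagged moesin or ezrin-GFP. All cDNAs will be shRNA-resistant, and free GFP from the same vector will mark cells in the groups without a fusion. Immunoblots will check whether differences between constructs could reflect dose. Every rescue will be compared with unrescued and nontargeting control cells.

If untagged ezrin corrects moesin depletion, we will report substitution at the measured expression level, whatever the fusion does. We will report a moesin-specific function only if untagged ezrin fails despite adequate expression and self-rescue, while moesin succeeds. Migration, spreading and the reverse substitution will each receive their own verdict.

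Tagged and untagged proteins often agree, and little is known about how often they diverge. Keeping the fusion in the design will show which applies here.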